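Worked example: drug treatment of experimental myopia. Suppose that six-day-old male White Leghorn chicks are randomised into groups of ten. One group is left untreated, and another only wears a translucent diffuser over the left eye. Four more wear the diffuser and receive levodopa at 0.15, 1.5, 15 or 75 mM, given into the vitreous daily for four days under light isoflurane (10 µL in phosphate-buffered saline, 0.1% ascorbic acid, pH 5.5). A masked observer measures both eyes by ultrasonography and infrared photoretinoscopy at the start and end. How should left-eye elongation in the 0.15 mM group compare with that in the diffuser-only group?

A diffuser deprives the retina of sharp, high-contrast images. In young chicks this lowers retinal dopamine release and speeds eye growth, mainly in the vitreous chamber. Four days is enough for roughly a few tenths of a millimetre of excess elongation and several dioptres of myopia. Levodopa is converted to dopamine in the retina, so it should restore some of the missing restraint on growth.

Is the lowest dose enough to act? Ten microlitres at 0.15 mM contains 1.5 nmol. Spread through a vitreous of roughly 0.2 mL, that gives about 7 µM before clearance. This is a meaningful supply beside the retina's small dopamine pool, and the ascorbate and mildly acidic pH protect it from oxidation before injection. However, it arrives as one daily pulse and is only a five-hundredth of the top dose, so partial protection is more likely than complete protection.

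The diffuser-only birds receive no needle, vehicle or anaesthetic, which raises the question of whether the procedure could change the comparison. To reverse it, the procedure would have to promote elongation. Brief anaesthesia takes up very little of the day, the injected volume is only about 5% of the vitreous, and repeated puncture tends, if anything, to slow eye growth. The expected direction therefore holds, although a vehicle-injected group would be needed to assign a small difference entirely to levodopa.

With ten birds per group, a modest difference may not reach statistical significance by itself, and the trend across doses will be more informative. Left eyes in the 0.15 mM group should, on average, elongate somewhat less than those in the diffuser-only group, while still elongating more than untreated eyes.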